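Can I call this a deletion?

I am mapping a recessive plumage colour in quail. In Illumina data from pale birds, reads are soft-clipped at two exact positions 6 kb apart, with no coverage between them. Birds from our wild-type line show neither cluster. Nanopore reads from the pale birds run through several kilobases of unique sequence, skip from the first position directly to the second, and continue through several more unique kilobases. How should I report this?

Best answer: The usual reading joins the two clusters as breakpoints, which can fail when carriers have DNA that the reference lacks. Reads from that DNA may settle on a short matching repeat and be clipped at a perfectly intact site.

Your Nanopore reads rule that out, because they are anchored in unique sequence on both sides and cross the whole event with nothing extra inside. Go ahead and report a 6 kb deletion associated with pale plumage. Take the coordinates from the split reads, and genotype your birds by depth and junction support.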